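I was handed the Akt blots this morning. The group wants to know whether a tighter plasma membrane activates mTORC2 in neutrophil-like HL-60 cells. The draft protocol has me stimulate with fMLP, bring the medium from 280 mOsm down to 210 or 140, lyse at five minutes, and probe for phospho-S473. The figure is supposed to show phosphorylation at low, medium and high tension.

Those labels worry me. Cells compensate for moderate dilution, so all three samples could have nearly identical tension. I should expect polarity and tether force to hold at 140 mOsm and change by 70.

I'll extend the series to 70 mOsm, which takes three volumes of water, with fMLP held steady. Before blotting, I'll compare each cell's AFM tether force at baseline and five minutes after dilution, then take the gentlest dose giving a repeatable rise. Reports conflict and the threshold isn't pinned down, so I must locate ours.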